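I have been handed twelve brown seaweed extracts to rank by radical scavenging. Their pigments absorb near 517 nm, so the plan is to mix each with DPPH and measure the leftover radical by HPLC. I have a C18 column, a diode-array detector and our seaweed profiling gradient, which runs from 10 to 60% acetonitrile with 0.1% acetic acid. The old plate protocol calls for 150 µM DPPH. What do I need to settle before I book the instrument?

First I must find out how much DPPH this gradient requires, by injecting it alone in methanol at 0.5, 1, 1.5, 2, 2.5 and 3 mM. A water-rich separation converts some radical to DPPH-H, and can remove the whole peak even at 1 mM. At 150 µM, I would probably have no control peak to divide by. A faster run would hardly help, since water content matters much more than time.

The series needs my final gradient and injection volume. I will leave the acetic acid out from the start, because it creates extra peaks and spoils the separation of the two forms.

For each injection, I will divide the radical area at 517 nm by the DPPH-H area at 330 nm. DPPH-H is the earlier peak, with no 517 nm band. Plotted against concentration, the ratio should climb and then flatten. I want to be on the flat part, provided the detector is not saturating. I will pencil in 2.5 mM, but that figure rests on one column, so my own plot decides. Any change of column, gradient or injection volume means a new plot.

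Five volumes of 3 mM DPPH plus one of extract would give me 2.5 mM. The extracts must be correspondingly stronger than on plates, so I will try several dilutions, allowing 50 minutes in the dark beside a solvent control. Inhibition at 517 nm is 100 × (control area − sample area)/control area.

That can still read about a tenth too high. I will inspect the calibration intercept, however good R² looks, and convert areas to concentrations within the calibrated range for absolute values. Finally, I will confirm that mixing DPPH with inactive flavone changes neither peak, and that one extract scores about the same with a 30% acetonitrile start.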